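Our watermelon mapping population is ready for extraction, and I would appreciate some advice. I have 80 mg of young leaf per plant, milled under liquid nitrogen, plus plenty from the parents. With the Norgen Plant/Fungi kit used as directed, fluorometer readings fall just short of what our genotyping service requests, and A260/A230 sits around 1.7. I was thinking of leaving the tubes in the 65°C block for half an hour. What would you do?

I would switch the block off. Your yield depends on how much DNA the silica captures as well as how much the cells release. In this CTAB buffer, heat may bring out mucilage that hinders capture, although the mechanism is unconfirmed. Young watermelon leaves tend to give around 50% more DNA without heat, and there is no established benefit to heating longer.

Vortex each powder for 20 seconds with 500 µL Lysis Buffer L and 1 µL RNase A. Leave it at about 25°C for ten minutes, inverting two or three times. Avoid a chilly bench, where CTAB can precipitate. Mix in 100 µL Binding Buffer I, hold on ice for five minutes, and spin through the filter column for two minutes at 20,000 × g. Finish normally.

This advice has not been widely replicated, so use your parental tissue first. Divide about ten powders equally between 25°C and 65°C, and compare fluorometric yields within pairs. Look for A260/A230 moving toward 2.0–2.2 and an intact, high-molecular-weight gel band.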